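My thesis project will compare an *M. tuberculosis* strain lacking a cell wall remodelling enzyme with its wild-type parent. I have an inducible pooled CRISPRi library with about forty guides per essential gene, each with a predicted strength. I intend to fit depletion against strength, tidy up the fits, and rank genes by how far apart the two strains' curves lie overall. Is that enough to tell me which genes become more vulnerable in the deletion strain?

I would change both the tidying and the ranking. In graded screens of two *M. tuberculosis* strains, certain genes are strongly depleted at every guide strength and give poor fits. These tend to be genes that the reference strain already barely tolerates having repressed and the mutant tolerates even less. Tidying could delete them, and overall separation, which is the area score, can overlook those that remain.

Start with log2 fold changes for plus versus minus inducer, estimated at a common point such as 25 generations. Rescale predicted strength, s, to run from 0 to 1, and leave the flat, depleted genes in.

Next, fit each gene in each strain with the Bayesian model f(s) = B/(1 + exp(−H(s − M))). B sets the plateau, H the steepness and M the midpoint. Make sure the prior lets M fall below zero, since only then can a curve begin close to its plateau. Don't anchor f(0) at zero, because even a targeting guide with the lowest score may repress.

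Now compute area as planned, and add f_deletion(0) − f_wildtype(0) for every gene. When this is negative, the slightest knockdown is predicted to be costlier in the deletion strain. A gene qualifies if either score's 95% posterior interval excludes zero. Never make the new hits pass the area test too, or you will be back to your original list.

Poor fits can give unreliable intercepts, so go to the raw data for genes that only the new score finds. Measure the strain gap for their weak guides, and set it against the gap for equally depleted guides from uncalled genes. Several guides with consistently wider gaps argue against an artefact or a screen-wide shift.

How many genes this will add for your strain pair isn't established. Run both scores, and put the merged candidate list in your thesis with a column showing the source of each call.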